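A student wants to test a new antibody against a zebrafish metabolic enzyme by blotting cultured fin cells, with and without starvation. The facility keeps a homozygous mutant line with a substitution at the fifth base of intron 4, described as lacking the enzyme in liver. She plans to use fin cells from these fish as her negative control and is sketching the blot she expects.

**What should she draw in the mutant lanes?**
She should draw a band, possibly faint, in both fed and starved samples.

**Why might the liver result fail to carry over?**
Every coding exon survives, and a fifth-base change may only weaken the splice donor. Fin cells could still make protein through normal splicing or in-frame skipping.

**How can she tell leftover enzyme from cross-reactivity?**
She should blot wild-type, mutant and validated deletion fin cells together. A band missing only from the deletion indicates residual enzyme, making the deletion her proper control.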